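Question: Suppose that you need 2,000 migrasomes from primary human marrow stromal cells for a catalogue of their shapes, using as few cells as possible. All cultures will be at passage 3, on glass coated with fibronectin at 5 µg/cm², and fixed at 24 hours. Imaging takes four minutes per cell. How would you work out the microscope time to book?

Model answer: Drift with culture age is little concern, since every culture is at the same early passage. The booking, however, depends on a yield set by a condition that suits just one mode of production. Where another mode exists, a budget built on that condition may be accurate and still wasteful.

Fibronectin suits migration, but these cells also generate migrasomes by retracting their edges without travelling. Accepting the coating as given would mean booking more hours than necessary.

Settle the surface first. Poly-L-lysine yields more per cell at 24 hours, probably through stronger fibre attachment, although the evidence is too slight to assume a particular gain. Pilot both coatings at 5 µg/cm², counting around the full outline of over 50 cells per coating in three independent experiments. Choose the coating with the consistently higher median. Then divide 2,000 by its mean count per cell, including cells with none, and allow four minutes for each cell required.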